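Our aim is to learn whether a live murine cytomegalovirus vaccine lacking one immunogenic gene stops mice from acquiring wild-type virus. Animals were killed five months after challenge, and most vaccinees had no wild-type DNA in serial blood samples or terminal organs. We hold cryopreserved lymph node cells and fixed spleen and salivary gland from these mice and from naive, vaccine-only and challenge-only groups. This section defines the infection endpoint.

The endpoint will combine PCR with two tests for the deleted gene's product, since infection contained months earlier may leave no detectable DNA.

1. We will verify the deletion and select peptides from that protein which the vaccine cannot make. Shared epitopes would make vaccination look like infection.

2. All mice will undergo intracellular cytokine staining of peptide-stimulated node cells. After subtraction of unstimulated background, a positive must reproducibly exceed the vaccine-only range.

3. A blinded reader will score tissue stained for the protein against the three control groups. Antigen may vanish while memory remains, so either test can count alone, although agreement is stronger.

4. Results will distinguish overt infection confirmed by PCR, probable controlled or cleared infection supported only by T cells, staining or trace DNA, and no evidence of infection on any valid test. Otherwise negative mice with equivocal or missing data will be indeterminate.

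This scheme is unvalidated in mice, so we will check its performance in the controls. We will claim neither continuing replication from traces nor sterilising protection from negatives.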